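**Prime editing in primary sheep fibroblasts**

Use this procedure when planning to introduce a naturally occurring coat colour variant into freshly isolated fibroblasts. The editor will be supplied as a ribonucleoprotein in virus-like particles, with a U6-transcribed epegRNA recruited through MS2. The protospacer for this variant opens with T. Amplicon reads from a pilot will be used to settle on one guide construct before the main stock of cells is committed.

Do not add a 5′ G by default. In cultured cells, a mismatched one lowers editing by these particles around three- to fivefold at some targets. Very few sites underlie that figure, and it is not established for primary cells, so the pilot must test it in the fibroblasts themselves.

1. Clone the unaltered 20-base spacer as the default, since it outperforms the extended form where the penalty occurs.
2. Clone a second 20-mer with its T exchanged for G, since limited evidence suggests that this works about as well. Include the G-extended 21-mer to reveal any penalty.
3. Verify each promoter junction, because backbones and overhangs can contribute their own G.
4. Produce and concentrate all three identically and together, to limit preparation differences.
5. Dose replicate wells over a range of matched volumes, and isolate DNA at 72 hours. Score correct, indel-free reads as a fraction of aligned reads below saturation, where differences remain visible.
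6. Commit the cells to the better 20-mer. Accept the 21-mer only if its margin exceeds the spread between replicates.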